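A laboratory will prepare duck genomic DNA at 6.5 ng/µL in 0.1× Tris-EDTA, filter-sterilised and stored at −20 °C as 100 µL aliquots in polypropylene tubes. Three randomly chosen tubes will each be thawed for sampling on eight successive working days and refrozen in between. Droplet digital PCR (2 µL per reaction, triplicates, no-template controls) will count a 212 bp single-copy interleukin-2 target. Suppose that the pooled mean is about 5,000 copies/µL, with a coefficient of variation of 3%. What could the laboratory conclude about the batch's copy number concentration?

The batch appears to contain about 5,000 target copies/µL. That fits the mass concentration, since a haploid duck genome weighs roughly 1.2–1.3 pg, predicting about 5,000–5,400 copies/µL.

Repeated thawing could lower the count if it broke DNA within the target. However, losing even 1% of a 212 bp sequence requires roughly one break every 20 kb, and eight thaws of buffered DNA are unlikely to cause much more than that. Breaks elsewhere leave the target countable. A substantial progressive loss would also be hard to reconcile with a 3% coefficient of variation across all eight days.

The estimate therefore holds: about 5,000 copies/µL, with good consistency across the sampled tubes and days.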